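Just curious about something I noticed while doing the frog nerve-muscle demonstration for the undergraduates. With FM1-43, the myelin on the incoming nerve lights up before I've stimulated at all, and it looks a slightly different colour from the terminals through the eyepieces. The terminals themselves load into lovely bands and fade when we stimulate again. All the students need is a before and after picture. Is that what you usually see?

Yes, that's the usual picture. FM1-43 becomes fluorescent when it enters membrane, and myelin offers a great deal of membrane, so it stains without any stimulation and washes out slowly. The dye's spectrum also depends on its surroundings, which is why myelin tends to look greener and the terminals more yellow or orange. The bands are clusters of recycled vesicles lined up at the active zones, and their fading shows that the preparation is working.

For the before and after pictures, a few things help:

- Choose a flat terminal on a surface fibre, with the brightest myelin at the edge of the frame so that it doesn't dominate.
- Set the exposure on the loaded bands, then keep exposure, gain and display contrast fixed, since automatic scaling can hide the fading.
- Close the shutter between pictures and keep viewing brief, because prolonged illumination bleaches the dye and can damage the terminal.
- If twitching shifts the focus, add about 10 µM tubocurarine, which blocks the muscle's response while letting the terminal destain.

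It's worth leaving a little myelin in both pictures. It stays bright while the bands fade, giving the students a built-in control that the loss comes from vesicle release rather than bleaching.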